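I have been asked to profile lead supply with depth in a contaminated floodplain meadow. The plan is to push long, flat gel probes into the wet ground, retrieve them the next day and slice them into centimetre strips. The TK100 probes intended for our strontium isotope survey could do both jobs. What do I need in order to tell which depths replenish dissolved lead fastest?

My resin choice could distort this profile. In day-long laboratory deployments on heavily contaminated soil, TK100 gives roughly three to ten times the lead that Chelex does, probably by acidifying the soil, though method or run offsets may contribute. For field probes, that is a reason to check. Before trusting or blaming TK100, I need both types in a stirred, pH-buffered lead standard, with calibration errors corrected, then side by side in the meadow with pH measured at each face. I'll start the lead profile with Chelex and keep TK100 for the isotopes.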